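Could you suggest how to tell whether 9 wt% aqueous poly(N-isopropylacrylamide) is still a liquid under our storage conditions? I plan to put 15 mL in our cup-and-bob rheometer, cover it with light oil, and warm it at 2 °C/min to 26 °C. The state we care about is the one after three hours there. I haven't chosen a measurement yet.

Evaporation is the obvious concern, but your oil layer takes care of that.

A quick ramp in a bulky fixture does raise the question of whether thermometer and sample agree, since objects that warm at different speeds drift apart during heating. In a cup and bob, transitions can then read too low, plausibly because the sensor trails the liquid. Findings differ among labs, so anyone taking an onset from a ramp should check several rates and use the slow plateau.

That error, however, needs the temperature to be changing when the data are taken. After three hours at 26 °C, delays of seconds or minutes will have long since died away.

Keep your heating program and run an ordinary frequency sweep at the end of the hold, over 1–30 rad/s at a strain in the linear range. A raised G′ alone can reflect association ahead of gelation and clouding, so use the standard criterion, tan δ. If it falls as frequency rises, your sample is on the liquid side of the gel point.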